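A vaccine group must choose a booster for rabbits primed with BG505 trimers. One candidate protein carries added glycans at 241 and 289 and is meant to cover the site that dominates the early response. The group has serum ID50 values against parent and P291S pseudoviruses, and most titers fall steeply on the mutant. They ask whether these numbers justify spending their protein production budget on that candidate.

The choice depends on where the antibodies bind, so begin with what lowers a titer.

An ID50 falls when a mutation hinders the antibodies supplying most of the neutralization. P291S hinders both 241/289 hole antibodies and adjacent C3/V4 antibodies. Two different responses thus yield one observation, as they presumably would on a double knock-in. The group could fill the hole while leaving much of the real target surface exposed.

Separating the causes requires mutations that affect them differently. Assay the parent with individual S241N, P291S and T465N knock-ins, individual knockouts of glycans 339, 363 and 392, and substitutions at 357–360 and 396. The knock-ins, 339 and 357–360 come first if serum is limited.

Mutations can also shift overall sensitivity, so include a broadly neutralizing control, plus reference hole antibodies, which should tolerate most C3/V4 changes. Because rabbits differ in titer, normalize as 100 × mutant ID50 / parent ID50. Count values under 50% as losses, lowering that threshold when replicate scatter approaches twofold.

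The assignments follow from the contacts.

1. Hole antibodies should fail on S241N and largely tolerate C3/V4 changes. Some fusion-peptide antibodies also fail on S241N, so footprints are needed.
2. Both C3 epitopes rely on 357–360 and 396, so those losses alone establish only "C3-region."
3. Adding 339/392 dependence, with S241N unaffected, favors guinea pig-type C3/V4 despite P291S escape. Some antibodies in this region need neither glycan much.
4. Adding T465N loss instead, with 241 and 289 largely tolerated, favors C3/465. This is provisional, because T465N affects other specificities and is untested on guinea pig C3/V4 antibodies.
5. Combined S241N and C3/V4 losses suggest a mixture, so score each component. Isolated P291S loss stays unresolved.

Verify with separate asparagine and serine/threonine mutants, residue transfer to sensitize a related resistant strain, and negative-stain Fab footprints. Bidirectional competition only corroborates, since antibodies can compete without clashing.

How often P291S misleads is unknown. Fund the candidate on its stated rationale if this panel supports hole dominance in these rabbits.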